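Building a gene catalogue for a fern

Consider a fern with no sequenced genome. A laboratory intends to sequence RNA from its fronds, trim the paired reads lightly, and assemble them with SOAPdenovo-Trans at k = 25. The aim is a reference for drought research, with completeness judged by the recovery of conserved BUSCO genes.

Retaining more reads can yield fewer genes. With 101-base paired blueberry reads, SOAPdenovo-Trans 1.03 at k = 25 recovers about half as many BUSCO genes after light Skewer trimming as after strict Trimmomatic trimming. Trinity and Trans-ABySS, by contrast, usually gain slightly from light trimming. A fern lies outside the conditions where the loss is established, so the choice requires a direct check.

1. Correct the libraries with Rcorrector at default settings.
2. Process one copy with Trimmomatic, using adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Hold these settings even if close to a quarter of the reads are removed.
3. Trim a second copy lightly.
4. Assemble both identically and score them with BUSCO.

A clear advantage for strict trimming justifies adopting it, though it does not reveal the mechanism. Light trimming can stay if it performs at least equally and recovery is good for fronds. Two poor scores call for another k-mer size or assembler.

Given strictly filtered input, SOAPdenovo-Trans can reach or surpass Trinity's completeness at k = 21 or with multiple k-mers. Compare these options before selecting the reference.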